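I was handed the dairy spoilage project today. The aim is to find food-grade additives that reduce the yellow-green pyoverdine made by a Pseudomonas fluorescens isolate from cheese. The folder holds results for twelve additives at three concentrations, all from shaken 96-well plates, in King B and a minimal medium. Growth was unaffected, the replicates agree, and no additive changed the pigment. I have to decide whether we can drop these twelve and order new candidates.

The natural first move would be to raise the doses and run more plates. But that keeps the one thing every culture so far has had in common, which is the well. Oxygen helps determine pyoverdine output, and shaking does not guarantee that a well gets enough. If the untreated cells were already restricted, I could be discarding an additive that removes much of the pigment under better aeration. Support for this is slim and comes from another species, so I need to see what our isolate does.

The essential job is a retest in flasks with plenty of headspace. I will use 5 mL of the same minimal medium per 50 mL Erlenmeyer, at roughly 180 rpm. All twelve additives go in, because nothing in the folder favors any of them. The top screened dose left growth alone, so I will use that.

I also need fresh plates sharing the inoculum, medium, solvent and temperature. Each vessel type gets separate solvent controls and at least three independent cultures per treatment. Growth rates may differ, so I will use growth curves to pick matching phases for harvest.

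Next I will read supernatants at 405 nm, subtract blanks and divide by culture density. Some additives dissolve poorly and scatter light, so each needs a cell-free blank of its own.

For each format, R is the normalized treated signal over the normalized control signal, and percent reduction is 100 × (1 − R). I will put confidence intervals on R and compare formats. I will compare the controls too, since weaker production in wells would suggest that the plate is limiting.

If both intervals exclude a useful reduction, I can drop that additive and record the conditions. If the formats conflict, I will report both and run dose responses where the effect appears. I could not yet blame oxygen, because mixing, dispersal and sorption to plastic also differ. That would take identical flasks at several fill volumes, ideally with dissolved oxygen readings.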